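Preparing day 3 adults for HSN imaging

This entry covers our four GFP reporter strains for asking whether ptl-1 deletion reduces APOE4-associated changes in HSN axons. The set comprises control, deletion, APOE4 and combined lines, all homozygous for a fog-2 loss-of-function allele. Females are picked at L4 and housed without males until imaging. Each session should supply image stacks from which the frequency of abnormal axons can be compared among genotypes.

Use ordinary plates. Fertile APOE4 animals need FUdR before this kind of imaging, because larvae hatching inside them may distort the HSN, and excluding those mothers removes the worst affected. Unmated fog-2 females have no sperm and make no embryos, so neither problem arises.

1. Keep all four strains on standard seeded plates at one temperature, so that they age under equal conditions.

2. Check for progeny daily, since offspring would reveal a stray male.

3. Mount about 80–100 animals per genotype on adult day 3, because axon changes emerge during adulthood.

4. Score coded images for extra right-angle turns, atypical diagonal stretches and anterior hooks, and compare abnormal fractions by chi-squared test. Soma appearance is unsuitable because the deletion itself alters it.

5. Record blebbing, beading and loss separately. Verify absent somas by DIC, because both genetic changes dim GFP.

6. Compare the strain ranking with internal hatching in mated siblings, because the link between shape and function needs checking in each new background.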